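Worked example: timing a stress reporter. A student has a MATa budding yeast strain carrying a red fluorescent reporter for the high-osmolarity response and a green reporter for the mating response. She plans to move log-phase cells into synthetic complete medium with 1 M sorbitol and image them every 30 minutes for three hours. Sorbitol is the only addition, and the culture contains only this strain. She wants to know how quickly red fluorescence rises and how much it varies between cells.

Use the sorbitol as planned, and read the rise in red fluorescence as the osmotic response. Yeast normally tolerate this treatment well.

The choice of osmolyte needs more thought when cells also receive mating pheromone. Two hours in 1 M sorbitol with 10 µM alpha factor can kill roughly a third of a culture, and dead cells can give a red signal that passes for reporter expression. For that combination, 0.75 M KCl is the better default, together with a viability stain. Here, however, sorbitol is the only addition, and there are no cells of the opposite mating type to supply alpha factor. Carrying a mating reporter does not expose a cell to pheromone, so the student has no reason to change osmolyte.

The procedure is the usual one.

1. Prepare normal-strength synthetic complete medium containing 2 M sorbitol, which is 3.64 g in a final volume of 10 mL. Bring it to the growth temperature.
2. Image a sample of the log-phase culture to establish the baseline.
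3. Mix culture and sorbitol medium 1:1 to reach 1 M, and start the clock. Mix a second portion 1:1 with plain medium as the untreated control.
4. Treat a reporter-free strain in the same two ways to measure background fluorescence.
5. Image a few hundred cells per condition every 30 minutes for three hours, keeping the exposure settings fixed. Outline cells in transmitted light so that dim cells are included, and discard debris as usual.
6. Subtract the matching background from each cell's mean red intensity. Plot the median and interquartile range against time for treated and untreated cells.

The time at which the median reaches half of its maximal rise describes the speed of the response, and the spread describes variation between cells. This timing includes the interval that the fluorescent protein needs to mature.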